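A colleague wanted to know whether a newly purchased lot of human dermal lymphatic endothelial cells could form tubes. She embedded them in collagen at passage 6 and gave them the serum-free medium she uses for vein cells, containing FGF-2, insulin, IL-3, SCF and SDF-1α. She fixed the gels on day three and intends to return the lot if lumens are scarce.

Rejecting the lot on this test could blame healthy cells for an unsuitable medium. Dermal lymphatic cells given only those factors generally produce cords that appear to come apart.

She should reseed, including 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin in the initial feed and the 48-hour change. Branched tubes should open by 48–72 hours without VEGF-C or phorbol ester. Because that expectation rests on one laboratory's imaging, she should keep her original condition as a control and compare confocal cross-sections before judging the cells.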